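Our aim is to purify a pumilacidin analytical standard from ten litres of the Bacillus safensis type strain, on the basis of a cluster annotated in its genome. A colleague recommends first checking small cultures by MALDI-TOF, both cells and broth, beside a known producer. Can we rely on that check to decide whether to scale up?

Without it, you risk fractionating ten litres for nothing. Some type strains, including B. pumilus DSM 27, show no pumilacidin despite having the genes, and yours might behave likewise.

A peak verified by fragmentation establishes production. A blank beside a positive producer establishes only that none is detectable under your conditions, which is enough for this decision.

Sample both strains at 24 and 72 hours. Judge chiefly from surface extracts, since supernatants show pumilacidin weakly and commonly show bacillibactin. Scale up the type strain if it passes, and otherwise purify from the producer.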